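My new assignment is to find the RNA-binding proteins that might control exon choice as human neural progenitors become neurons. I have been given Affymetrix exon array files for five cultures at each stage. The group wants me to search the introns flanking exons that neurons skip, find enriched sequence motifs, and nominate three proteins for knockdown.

Lists of skipped exons come from subtracting each gene's log2 change from its exon's, giving a splicing index. If IterPLIER supplies genes and PLIER supplies exons, the gene change is comparatively inflated. Induced genes then appear to skip exons, and repressed genes to include them. My motifs could merely describe genes that neurons turn up.

I will therefore summarize both levels with `apt-probeset-summarize -a rma` and test exon minus gene between stages. The motif search waits until I have plotted the index against gene change and seen a correlation near zero.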